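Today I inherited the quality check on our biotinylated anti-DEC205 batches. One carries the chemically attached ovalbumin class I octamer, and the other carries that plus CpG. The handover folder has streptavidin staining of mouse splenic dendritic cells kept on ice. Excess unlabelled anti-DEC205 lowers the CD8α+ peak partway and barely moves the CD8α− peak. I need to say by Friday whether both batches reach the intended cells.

More blocking antibody probably won't help me. The octamer itself could be holding conjugate on cells lacking DEC205, even at this temperature, and CpG could supply another attachment.

I'll pretreat for 15 minutes with 15 µM unbiotinylated octamer, 5 µM non-stimulatory phosphorothioate oligonucleotide or 100 µg/ml unlabelled antibody, then try mixtures, running cargo-matched isotypes alongside. Support for this effect is limited, so I want to see whether free octamer largely clears the isotype-peptide signal. If it does, I'll request a longer peptide or, ideally, a full-length ovalbumin fusion, and recheck after adding CpG.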